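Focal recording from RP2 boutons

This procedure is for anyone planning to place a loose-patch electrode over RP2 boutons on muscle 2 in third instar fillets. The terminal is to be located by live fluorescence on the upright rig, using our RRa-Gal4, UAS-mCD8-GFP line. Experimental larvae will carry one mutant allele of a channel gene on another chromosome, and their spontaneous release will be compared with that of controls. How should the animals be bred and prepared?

1. Breed the driver-GFP chromosome into both parents, and introduce the mutation through one of them. Simply crossing the line to the mutant leaves one copy, which at this age labels essentially only aCC, on muscle 1. Two copies add RP2.
2. Before booking the rig, raise one-copy and two-copy larvae in parallel at 25°C. Stain for GFP and HRP, and count hemisegments with labeled RP2 at fixed settings. This comparison matters because results vary from lab to lab.
3. Let the counts choose the genotype. If RP2 appears mainly with two copies, use homozygotes. If one copy shows it well, the simple cross will serve. If only aCC appears in both, homozygosity is insufficient and you need another marker.
4. Look at an unfixed fillet on the rig, because you must find the boutons without antibody amplification.
5. Give controls the same driver and reporter dosage, so that the mutation is the only intended difference.
6. Record from the GFP-positive terminal on muscle 2, using two-copy animals as the default.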